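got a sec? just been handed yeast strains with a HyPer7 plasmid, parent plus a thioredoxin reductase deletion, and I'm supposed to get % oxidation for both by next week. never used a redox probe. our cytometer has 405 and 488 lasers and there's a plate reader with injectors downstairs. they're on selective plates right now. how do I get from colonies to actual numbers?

Use the cytometer, and allow about three days. Start three colonies per strain in selective synthetic medium, plus empty-vector or untransformed cells in suitable medium for background. Start today, because a trr1 deletion grows slowly. Dilute to OD600 0.1 to 0.2 and grow at 30°C to about 0.6.

Split each culture into untreated, fully reduced (fresh 20 mM DTT, ten minutes) and fully oxidised (1 mM peroxide, five minutes). Run them live in medium, without washing. On the first run, check that doubling the doses changes nothing.

Collect 10,000 fluorescent singlets, reading about 525 nm off both lasers with fixed voltages. Subtract background from each channel's median and calculate R as 488/405, which rises with oxidation.

Percent oxidation is 100 × (R − Rred)/[(R − Rred) + F × (Rox − R)], where F is the oxidised tube's 405 signal divided by the reduced tube's. Use each culture's own endpoints.

Expect a trr1 deletion to read higher, possibly near saturation. Thioredoxin resets HyPer7, so that alone doesn't mean more peroxide.

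Check now that the violet laser has a green filter, often labelled BV510 or AmCyan. If it doesn't, use the plate reader with cells concentrated to OD 3 to 5 in buffer, exciting at 400 and 485 nm.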